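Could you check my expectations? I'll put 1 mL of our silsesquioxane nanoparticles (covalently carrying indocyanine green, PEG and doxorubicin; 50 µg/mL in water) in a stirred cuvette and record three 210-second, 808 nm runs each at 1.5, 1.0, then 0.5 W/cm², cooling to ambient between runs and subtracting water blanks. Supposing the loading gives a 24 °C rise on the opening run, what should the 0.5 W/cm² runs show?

I start with what the thermometer responds to, which is absorbed power minus heat loss. Once the water blank is subtracted, essentially all the 808 nm absorption belongs to indocyanine green, since the cage, PEG and doxorubicin barely absorb there. If the dye stayed intact, a third of the irradiance would give a third of the rise, or 8 °C in 210 seconds.

That assumes the seventh run sees the same sample as the first. Indocyanine green degrades under illumination in aerated water, partly through singlet oxygen attacking its polymethine chain, and warming speeds its decay. Before the first low-power run, this aliquot will have received 21 minutes of light, totalling about 1,575 J/cm². Cooling restores the temperature but not the dye.

Is that enough to matter? Warming 1 mL by 24 °C takes at least 100 J, or about 0.7 mmol of absorbed photons. If I guess at roughly 10 nmol of dye, each molecule is excited around 70,000 times in the opening run alone. Even a destruction probability of a few per million excitations would remove much of it over six runs. Attachment to the cage may give some protection, but it does not exclude oxygen. High initial absorbance could hide the early losses, because the remaining dye would still capture most of the beam. With no dye left, the trace would approach the water blank.

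I therefore expect the 0.5 W/cm² runs to give clearly less than 8 °C, plausibly only a few degrees or less, although the exact value needs measuring. The warning sign will be successively smaller rises across the 1.5 W/cm² repeats. Your descending order makes that bleaching look like an overly steep power dependence. I would use a fresh aliquot for every run, which should give about 8 °C or slightly more at 0.5 W/cm², and test cycling separately with absorbance spectra before and after.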